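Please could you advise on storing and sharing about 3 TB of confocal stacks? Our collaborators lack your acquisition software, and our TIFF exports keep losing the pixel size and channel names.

I'd keep the native files as a read-only archive and share OME-TIFF copies, which store pixel size, z-step and channel names in the file. Your collaborators may not even need the conversion, since Fiji's free Bio-Formats importer reads CZI, LIF, ND2 and most other native formats.

1. Convert a few representative stacks with bfconvert from the Bio-Formats command line tools. Work from the originals, keep the full bit depth, and use lossless LZW compression, with BigTIFF for files over 4 GB.
2. Have a collaborator open them through the Bio-Formats importer and check the calibration and channel names in the OME metadata. Dragging files into Fiji can bypass that importer and make metadata appear lost.
3. Batch convert the rest, adding a CSV listing each file's sample, condition, channels and voxel size.
4. Keep the originals on backed-up institutional storage, with a second copy elsewhere. Allow about 6 TB for originals plus conversions.
5. Transfer with Globus, which resumes interrupted transfers and verifies checksums. At a sustained 100 Mbit/s, 3 TB takes about three days, so post an encrypted drive if your connection is slower.

OME-Zarr is better for huge stacks that people will view remotely, and OMERO is convenient for shared browsing if your institution runs it. For publication, the BioImage Archive hosts data for free.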